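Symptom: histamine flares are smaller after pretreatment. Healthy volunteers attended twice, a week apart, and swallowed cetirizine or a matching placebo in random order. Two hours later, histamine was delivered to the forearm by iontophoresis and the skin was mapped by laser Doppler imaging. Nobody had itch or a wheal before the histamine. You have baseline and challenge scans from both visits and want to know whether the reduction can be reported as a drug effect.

Check how the pretreatment was given. Fluid injected into the test site can raise its own flare with no itch or wheal. Expect around 3 cm² from 100 µl of saline, and about twice that if it contains 1 mg furosemide. That background must be measured before a later challenge is interpreted. Laboratories report mixed results, so check its size locally if you ever inject.

These volunteers swallowed their pretreatment, so there is no injection flare to account for. Use the ordinary paired analysis.

1. For each visit, set the threshold at the mean of the baseline pixels plus two standard deviations.
2. Count contiguous pixels above threshold around the histamine site and multiply by pixel area.
3. Subtract each volunteer's placebo area from their cetirizine area at matching times.
4. Report the mean difference with its confidence interval, and analyse itch separately.

An interval lying below zero supports the conclusion that cetirizine reduced histamine flare. No additional injected control sites are needed.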